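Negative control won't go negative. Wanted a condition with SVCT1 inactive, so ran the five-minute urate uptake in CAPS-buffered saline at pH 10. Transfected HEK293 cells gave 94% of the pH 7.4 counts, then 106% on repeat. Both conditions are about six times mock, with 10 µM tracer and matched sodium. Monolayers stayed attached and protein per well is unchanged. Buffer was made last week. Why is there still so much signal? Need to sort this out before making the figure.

Most likely the signal is real, because pH 10 doesn't switch off SVCT1. Over five minutes it carries tracer urate about as well as at pH 7.4, so this won't work as a negative control. Acid does slow it, but that doesn't predict its response to alkali. Why uptake holds up when roughly half the urate is dianion is unknown, and it doesn't prove that the dianion is carried. Cell damage is a poor explanation, given the intact monolayers and unchanged ratio to mock.

I would use sodium removal for the figure, because it takes away the ion SVCT1 needs and is much easier to interpret. Replace NaCl with equimolar NMDG chloride or choline chloride at pH 7.4, swap out other sodium salts, and adjust with KOH or Tris. Check whether your urate stock was made in NaOH, too. Rinse twice in this buffer, then run transfected and mock cells with and without sodium, in triplicate. Uptake should fall close to mock.

Add wells with fresh, pH-matched 1 mM ascorbate, also at pH 7.4, as an independent check. If neither treatment lowers the signal, verify the plasmid and test labelled ascorbate uptake before attributing the counts to SVCT1.

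If you want to show the pH 10 data too, confirm the pH the cells saw, since CO2 absorbed during storage, warming and leftover wash all lower it. Calibrate the meter with pH 7 and fresh pH 10 standards, then measure the bottle at assay temperature, the complete uptake mix made without label, and that mix after five minutes on spare cells. If the bottle is low, make fresh 20 mM CAPS saline, adjust it warm and keep it tightly capped. If only the mix is low, adjust it after all additions. If the drop happens on the cells, rinse twice with the CAPS saline first and use more volume. Expect the signal to remain even with the pH corrected.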